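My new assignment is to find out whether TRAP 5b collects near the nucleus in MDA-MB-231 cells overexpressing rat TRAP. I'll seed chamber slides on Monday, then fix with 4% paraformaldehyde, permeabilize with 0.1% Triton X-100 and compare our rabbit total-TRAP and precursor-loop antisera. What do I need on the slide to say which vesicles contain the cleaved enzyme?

I need wells of mock-transfected cells, with a reducing blot confirming precursor and no detectable 5b. Even in such cells, the total antiserum picks out vesicles that the loop antiserum misses, so subtracting one pattern from the other won't establish where 5b is.

I'll give both lines each antiserum and hold the imaging settings constant between them. If the mock wells show the expected disagreement, or are too faint to read, a heavy 5b band in the overexpressers won't rescue the claim. I'll then record the perinuclear vesicles as total-TRAP-positive, with the isoform undetermined.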